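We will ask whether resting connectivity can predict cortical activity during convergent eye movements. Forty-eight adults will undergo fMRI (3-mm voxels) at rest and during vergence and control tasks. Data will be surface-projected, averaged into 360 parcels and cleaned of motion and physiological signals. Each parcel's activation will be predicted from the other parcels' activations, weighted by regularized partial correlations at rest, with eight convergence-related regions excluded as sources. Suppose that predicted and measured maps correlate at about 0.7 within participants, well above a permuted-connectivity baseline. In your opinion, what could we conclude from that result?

I first ask whether a parcel's own signal could leak into its prediction. Adjacent parcels share some signal through voxel sampling and vascular blur, and permuting connectivity destroys that advantage. However, the blur spans a few millimetres, while parcels are roughly two centimetres across, and surface projection limits mixing across sulci. Leakage could raise the correlation somewhat, but is unlikely to supply most of 0.7. Excluding adjacent sources would measure its contribution.

I also wonder whether shared artefacts could drive both maps. Connectivity comes from separate resting data, motion and physiological signals are removed, and partial correlations suppress widespread fluctuations, so this seems a minor concern. Excluding the eight convergence regions also prevents them from simply predicting one another.

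I would conclude that resting connectivity, combined with activity measured elsewhere in the cortex, predicts the spatial pattern of vergence activation well, corresponding to about half its variance across parcels. That supports a shared network organisation between rest and task. It does not establish causal or directional flow, or prediction from rest alone. Claims about the eight regions themselves, or about individual specificity, would need their own accuracy figures and a comparison using other participants' connectivity.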